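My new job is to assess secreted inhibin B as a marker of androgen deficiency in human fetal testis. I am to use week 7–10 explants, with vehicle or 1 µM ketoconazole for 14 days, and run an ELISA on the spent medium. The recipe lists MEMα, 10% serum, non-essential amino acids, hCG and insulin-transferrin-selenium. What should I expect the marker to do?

It can only report a deficiency if I create one, and this recipe has an accelerator built in alongside my brake. A brake that is only partly applied can be overcome. If hCG works the Leydig cells hard enough, testosterone may stay adequate under ketoconazole. Inhibin B might then hold steady, and I would reject a marker without ever having tested it.

That mechanism is plausible rather than proven, and labs have had mixed outcomes. Still, hCG can mask the suppression, and the tissue makes measurable testosterone without it. I'll omit it from the base recipe and give 1 IU/mL to one separate set of fragments as a stimulation control.

Under those conditions, at these ages, I expect testosterone to drop by about 70% and inhibin B to fall as well. To check that this holds in my hands, I'll pool each fragment's 48-hour collections across the fortnight and send part for LC-MS/MS. I'll interpret the ELISA once testosterone proves lower than in the same fetus's vehicle fragments.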